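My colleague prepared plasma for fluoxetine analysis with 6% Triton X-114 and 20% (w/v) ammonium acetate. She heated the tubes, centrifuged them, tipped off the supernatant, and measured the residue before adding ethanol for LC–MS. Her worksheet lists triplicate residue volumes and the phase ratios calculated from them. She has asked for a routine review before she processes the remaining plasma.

These ratios may be too high, however well the triplicates agree. With 20% ammonium acetate, the surfactant can be sandwiched between aqueous layers, and tipping leaves the bottom one in the measured residue. Having added ethanol, she needs fresh aliquots to check.

She should count the layers after spinning. If there are three, she should decant, reach beneath the viscous band with a microsyringe, and slowly remove the bottom liquid. She can then measure the surfactant alone and divide by both aqueous volumes combined. Dilution comes after that.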